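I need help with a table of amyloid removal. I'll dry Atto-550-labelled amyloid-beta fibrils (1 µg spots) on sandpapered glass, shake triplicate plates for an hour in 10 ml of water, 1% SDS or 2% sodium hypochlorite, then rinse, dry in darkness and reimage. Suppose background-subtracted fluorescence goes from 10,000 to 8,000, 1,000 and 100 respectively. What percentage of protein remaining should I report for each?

Let's start with the arithmetic: we have 80%, 10% and 1% of the original fluorescence. To call those protein remaining, we need each surviving bit of fibril to be as bright as it was before washing.

For water, that is reasonable, since the dye is covalently attached and chemically undisturbed. SDS can alter brightness by changing the dye's surroundings or loosening the packing, but it does not destroy the dye, and we rinse and dry before imaging. Those effects are unlikely to explain a tenfold fall, so removal is the sensible reading.

Hypochlorite is different. At 2% for an hour, we have an enormous excess of a strong oxidant that attacks the conjugated structure responsible for fluorescence. It could readily erase 99% of the signal while peptide remains lodged in the scratches, and drying in darkness offers no protection against that. Bleach also degrades protein, so the surface may really be clean, but a clean surface and a bleached deposit would look the same.

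We should therefore report approximately 80% remaining for water and 10% for SDS, both labelled as fluorescence-based estimates. For hypochlorite, we should enter "not determinable; 1% of fluorescence remained, confounded by dye oxidation", and make no claim of 99% removal. To fill that cell, we need a dye-independent measurement, such as amino acid analysis of the surface residue or surface nitrogen by XPS, against untreated spots and blank glass. Adding bleach to labelled fibrils in a tube, where nothing is washed away, would quickly confirm the dye loss.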